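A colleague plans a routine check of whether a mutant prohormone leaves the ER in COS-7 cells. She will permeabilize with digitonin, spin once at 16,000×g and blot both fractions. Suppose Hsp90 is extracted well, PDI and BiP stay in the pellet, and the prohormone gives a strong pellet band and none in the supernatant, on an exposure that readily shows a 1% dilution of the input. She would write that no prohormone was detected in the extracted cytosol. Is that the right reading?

Yes, her reading holds. A single spin misleads when a supernatant band is taken as proof of free protein, because small membranes can carry cargo into that fraction without any PDI or BiP. Such a band calls for clearing at 100,000×g and an ERGIC-53 blot.

Here a sensitive blot shows no band to explain. Carryover can only add signal, and further clearing could not reveal any more. Hsp90 confirms that cytosol was extracted. She should keep her single spin and report the result with its detection limit.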